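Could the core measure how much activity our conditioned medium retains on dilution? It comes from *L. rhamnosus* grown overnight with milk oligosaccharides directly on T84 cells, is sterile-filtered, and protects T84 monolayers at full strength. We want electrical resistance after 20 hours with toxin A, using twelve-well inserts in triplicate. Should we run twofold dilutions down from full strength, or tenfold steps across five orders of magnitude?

Overnight tests of this pairing raise the question of whether the dose stays where you put it. Anything that reproduces can rise to a similar level from very different starts, and a large start may erase a supplement's advantage. That may partly explain why live lactobacilli with oligosaccharides protect best near 10⁵ cfu/mL and fail above 10⁷, and so need a wide titration under challenge.

Such catching up requires living bacteria in the well, and your filtration removes them. A half-strength sample delivers half as much material and cannot make more. You also know that the top concentration works.

Use the twofold series, which will locate the decline more precisely. Dilute in assay medium, include your usual toxin-only and reference wells, and plot protection against the fraction of conditioned medium.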